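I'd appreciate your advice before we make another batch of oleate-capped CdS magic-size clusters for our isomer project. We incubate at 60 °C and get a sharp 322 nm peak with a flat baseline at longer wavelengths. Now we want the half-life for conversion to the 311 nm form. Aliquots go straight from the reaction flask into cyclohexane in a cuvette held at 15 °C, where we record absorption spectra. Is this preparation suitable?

Yes, keep your oleate recipe. Oleate clusters can form ordinary quantum dots when purified, which is why phenylacetate is preferred for structural work on powders. Your aliquots reach the cuvette without precipitation or washing, so that concern does not apply.

Maintain 15 °C, since temperature drives the switch, and record spectra until they stop changing. The half-life is the time at which the 322 nm absorbance has fallen halfway to its final value. Allow for half-lives from under an hour to days. Findings vary among labs, so confirm yours with a second batch.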